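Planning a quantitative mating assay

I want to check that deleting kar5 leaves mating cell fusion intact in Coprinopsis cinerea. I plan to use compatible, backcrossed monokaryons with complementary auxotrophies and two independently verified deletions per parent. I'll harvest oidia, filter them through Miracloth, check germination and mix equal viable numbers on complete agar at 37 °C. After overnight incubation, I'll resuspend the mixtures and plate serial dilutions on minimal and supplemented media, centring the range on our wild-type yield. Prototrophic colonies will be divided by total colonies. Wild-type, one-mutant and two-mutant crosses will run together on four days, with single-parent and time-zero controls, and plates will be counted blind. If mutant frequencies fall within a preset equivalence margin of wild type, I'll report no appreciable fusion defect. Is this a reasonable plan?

A colony on minimal medium tells me that two complementary genomes are supporting growth together, so I first want to know which steps of mating that requires. Kar5 is associated with nuclear fusion. If prototrophy depended on forming a diploid nucleus, a deletion could reduce the count while leaving cell fusion untouched. In Coprinopsis, however, compatible monokaryons form a stable dikaryon whose separate nuclei complement each other through shared cytoplasm. Karyogamy waits until the basidia develop, so a block there should not cost any colonies in this assay.

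Next I imagine that the mutants could not fuse at all, and ask whether colonies would still appear. Reversion or leaky auxotrophy would show on the single-parent plates. Cross-feeding between unfused neighbours, or mating after plating, should show in the time-zero mixtures. Overnight germlings will cling together more than fresh oidia, so that control is imperfect, but cross-feeding alone is unlikely to mimic vigorous dikaryotic colonies at wild-type frequency across serial dilutions.

The denominator also deserves thought, because a resuspended mycelial fragment is not a single cell, and growth and nuclear migration follow fusion. The ratio is therefore a relative measure of successful mating rather than a count of fusion events. That suits a comparison with wild type run alongside, especially with germination checked and viable inputs matched. A reduced yield would not identify fusion as the faulty step, but the proposed claim rests on an unchanged yield, and the margin limits it to appreciable defects.

Could a wild-type partner conceal a requirement by supplying the protein? It could in the one-mutant crosses, but the two-mutant cross removes that possibility. Independent deletions in backcrossed parents also make a misleading background mutation unlikely.

None of these risks seems large enough to warrant a change, and I am fairly confident the assay answers the question. I would go ahead as planned and read equivalent frequencies as evidence of no appreciable fusion defect under these mating conditions.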